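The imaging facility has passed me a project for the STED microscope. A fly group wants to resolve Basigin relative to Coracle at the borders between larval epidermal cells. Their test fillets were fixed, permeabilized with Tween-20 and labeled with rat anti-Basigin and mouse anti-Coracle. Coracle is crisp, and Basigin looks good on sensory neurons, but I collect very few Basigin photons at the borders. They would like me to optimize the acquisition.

Before touching the lasers, I should ask whether any antibody is bound at those borders. With this reagent, prior fixation can eliminate specific epidermal labeling while sparing neurons and neuromuscular junctions. The attractive neurons therefore tell me little about the cells I need. Longer dwell times would just collect more background. The decisive change is to let the primary bind before fixation, so I will request fresh larvae.

1. I will cover each newly opened, living fillet with rat anti-Basigin for 15 minutes at room temperature. My first dilution will be 1:100 in saline, with no detergent to damage the membranes.
2. I will remove free antibody with three changes of PBS, each lasting 3 minutes.
3. I will fix at once in 4% paraformaldehyde, rocking gently for 18 minutes at room temperature.
4. I will wash, permeabilize and block in 0.3% Tween-20, treating that concentration as provisional. Triton X-100 stays out of every buffer because the antibody is said to require Tween.
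5. Anti-Coracle goes on next, with anti-HRP if we need to identify dendrites.
6. I will finish with STED-compatible secondaries, more Tween washes and mounting.

One companion set will be fixed first and another will lack primary, and all will be recorded under the same conditions. Epidermal border signal will guide any change in dilution.

At this resolution I must be especially wary of puncta, since an antibody can gather proteins into clusters on living cells. The method has only qualitative support, so I will compare the pattern with independent Basigin GFP traps before interpreting fine structure, remembering that tags can also shift a protein. The group should know that our antibody images will show only the accessible surface pool.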